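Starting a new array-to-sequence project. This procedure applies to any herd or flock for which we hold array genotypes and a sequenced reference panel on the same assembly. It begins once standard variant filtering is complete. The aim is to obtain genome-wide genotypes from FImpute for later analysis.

1. Tabulate sequence variants and array markers per 1-Mb window first. Filtering leaves regions with too few markers to resolve their haplotypes.
2. Label windows with unusually few markers, especially variant-heavy ones. Use chromosome medians for comparison, since no threshold is proven.
3. When a chromosome aborts, cut its worst labelled block from both genotype files and the map, reindex and resubmit. One short block can halt everything. Record the cut as untested.
4. Carry the other labels into downstream results, because these regions often impute poorly even in completed runs.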